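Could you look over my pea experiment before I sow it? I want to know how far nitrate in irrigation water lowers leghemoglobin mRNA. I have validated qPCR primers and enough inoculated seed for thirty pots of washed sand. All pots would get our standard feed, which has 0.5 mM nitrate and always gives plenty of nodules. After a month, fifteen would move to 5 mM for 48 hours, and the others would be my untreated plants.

A fold change comes from dividing control expression by treated expression, so anything that lowers the control shrinks it. Your feed could do that despite good nodulation. In Lotus, brief exposure to 0.5 mM can roughly halve leghemoglobin mRNA, though pea needs its own check.

Water every pot with nitrogen-free solution from inoculation. For the final 48 hours, divide the pots among 0, 0.5 and 5 mM nitrate, then harvest them together. Calculate both responses against 0 mM. The middle dose will show whether your standard concentration already represses these genes.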